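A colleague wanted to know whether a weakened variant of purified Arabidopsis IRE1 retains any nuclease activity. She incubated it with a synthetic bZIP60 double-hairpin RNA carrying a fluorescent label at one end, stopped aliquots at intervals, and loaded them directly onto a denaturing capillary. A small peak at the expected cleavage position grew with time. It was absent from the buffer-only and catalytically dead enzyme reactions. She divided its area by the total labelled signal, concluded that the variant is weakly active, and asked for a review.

Keep the calculation as it stands, and finish the analysis as a normal cleavage assay.

Small peaks from this RNA do deserve suspicion in one setting. When bZIP60 splicing is measured by RT-PCR with flanking primers, entirely unspliced template can give a reproducible peak at the spliced position, probably because of the double hairpin. A claim of low-level splicing then requires amplifying genomic DNA in parallel and subtracting its signal.

Here, the labelled RNA went straight from the reaction to the capillary. No polymerase copied it, so an amplification artifact had no opportunity to form. A genomic DNA reaction would measure the background of a procedure she never used. The relevant alternatives are spontaneous RNA breakdown and contaminating nuclease, which her buffer-only and dead enzyme reactions address.

The remaining steps are routine.

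1. Confirm the product position against a wild-type IRE1 digest on the same run.
2. Check with a dilution of the loaded material that the large substrate peak is within the detector's linear range.
3. At each time point, calculate the fraction cleaved as P / (P + R), where P is the summed area of labelled cleavage products and R is the area of intact RNA. Each molecule carries one label, so no length correction is needed.
4. Fit a line to the early time points, while little substrate has been consumed. Multiply its slope by the starting RNA concentration to obtain the initial rate.
5. Repeat in independent reactions, and compare the variant with wild type at the same enzyme and substrate concentrations.

The product accumulates over time, appears at the expected position and requires an intact active site. Her conclusion that the variant retains weak cleavage activity is the right reading of these data.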